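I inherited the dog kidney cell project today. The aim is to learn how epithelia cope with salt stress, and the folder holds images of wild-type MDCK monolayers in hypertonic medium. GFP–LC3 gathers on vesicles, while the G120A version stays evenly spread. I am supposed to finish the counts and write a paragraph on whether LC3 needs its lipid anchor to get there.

What else could be on those vesicles? Untagged, lipidated canine LC3 might be taking places the mutant would otherwise fill. Competition is unproven, but a diffuse mutant can form puncta once all lipidation is gone, so more counting won't settle this.

I need each reporter in ATG5-knockout MDCK alongside the parent, with LC3-II absent from knockouts even after chloroquine. I'll subtract each combination's isotonic count. If both reporters reach vesicles in knockouts, the anchor is dispensable. If neither does, though the vesicles still form, I can argue that it is required.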